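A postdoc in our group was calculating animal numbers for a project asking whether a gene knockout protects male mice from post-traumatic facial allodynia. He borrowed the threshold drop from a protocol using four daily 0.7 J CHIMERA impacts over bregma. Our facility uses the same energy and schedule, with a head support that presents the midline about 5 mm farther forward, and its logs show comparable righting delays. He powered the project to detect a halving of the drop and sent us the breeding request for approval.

Periorbital thresholds come from pressing filaments against the face until the mouse withdraws, and they fall when trigeminal pathways become sensitized. Righting times come from waiting for the animal to turn over, and they track loss of consciousness. The two can diverge. Bregma impacts affect both, whereas impacts about 5 mm forward can delay righting just as much while leaving thresholds near sham.

His calculation thus borrows an effect that our setup may scarcely produce. If wild-type mice develop no allodynia, the knockout has nothing to prevent, and the breeding is wasted.

We recommend resetting the support to bregma by external landmarks and confirming contact with an inked piston. Because evidence on placement is still modest, he should pilot wild-type males under sham, bregma and current conditions, holding impact energy constant. He should fit threshold = sham mean + site effect and obtain a confidence interval for the difference between sites. Grimace scores near day five and trigeminal Egr1 near day seven would corroborate the phenotype. He can then power the genotype-by-injury interaction on half the locally confirmed bregma deficit.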